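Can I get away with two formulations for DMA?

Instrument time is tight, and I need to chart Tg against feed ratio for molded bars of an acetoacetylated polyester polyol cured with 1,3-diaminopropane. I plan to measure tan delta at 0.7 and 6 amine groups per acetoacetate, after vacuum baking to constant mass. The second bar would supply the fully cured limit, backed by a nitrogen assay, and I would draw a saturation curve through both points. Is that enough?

No, because those points probably straddle a maximum. A saturation curve suits long diamines, whose pendant ends become crosslinks as the excess evaporates. With 1,3-diaminopropane, a pendant end can fold back onto its own enamine to give a six-membered aminal. That site then bridges nothing, and baking apparently does not recover it. Your high-feed bar could have constant mass and an ideal nitrogen assay while softening well below the best formulation. DMA will reflect this just as calorimetry would, because the change is in the network.

Spend your instrument time near stoichiometry, for example at 1.0, 1.2, 1.5, 2.0 and 2.5, and keep one high-feed bar. Do not force a plateau through the results. Add control bars made with a long diamine at matched and excess feed. From each run, take the tan delta peak, its width and especially the rubbery storage modulus, which reflects crosslinking.

Cyclization is a likely explanation that has not been established for your polyester. A modulus that drops at high feed only with diaminopropane would support it. Until you know, formulate at 1.0–1.2.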